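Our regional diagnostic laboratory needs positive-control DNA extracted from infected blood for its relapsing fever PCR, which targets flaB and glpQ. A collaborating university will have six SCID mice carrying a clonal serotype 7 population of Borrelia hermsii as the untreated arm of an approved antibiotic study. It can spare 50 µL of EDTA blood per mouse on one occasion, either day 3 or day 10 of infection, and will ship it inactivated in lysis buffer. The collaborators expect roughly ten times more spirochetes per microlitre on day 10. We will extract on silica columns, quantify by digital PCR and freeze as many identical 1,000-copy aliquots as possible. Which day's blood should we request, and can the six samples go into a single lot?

Day 10 promises about ten times more target from the same volume, so it is preferable unless something changes the yield or the template by then. The familiar course of relapsing fever suggests a problem, since the first peak is cleared within days and a later bleed can land in a trough. That pattern, however, depends on antibody, chiefly IgM against the variable major protein. SCID mice lack functional B and T cells and sustain high spirochetemia, and these animals receive no antibiotic. The collaborators' expectation is therefore credible.

Antigenic switching still occurs spontaneously without antibody, so the populations may not remain purely serotype 7 or identical between mice. But switching replaces the gene at a plasmid expression site, whereas flaB and glpQ are conserved chromosomal genes. Ten days of growth from one clone gives no realistic reason for their primer or probe sites to differ among the six samples. Even a mixture of serotypes would be the same control for this PCR.

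Differences in load between mice also do not prevent pooling, because the lot is mixed before its value is assigned. Borrelia carries multiple genome copies per cell, which would upset a conversion from microscope counts, but digital PCR measures target copies directly. Column overload is unlikely with 50 µL of mouse blood per extraction, and heme and EDTA are largely removed by washing. The richer day 10 extract will also be diluted further to reach 1,000 copies, reducing any remaining inhibitor.

That dilution does leave very little total DNA in each aliquot, creating a risk of loss to tube walls during storage. Diluting in buffer containing carrier nucleic acid is an inexpensive safeguard.

The laboratory can request day 10 blood with high confidence and combine all six extracts into a single lot, quantified after mixing and dispensed at 1,000 copies in the carrier buffer.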